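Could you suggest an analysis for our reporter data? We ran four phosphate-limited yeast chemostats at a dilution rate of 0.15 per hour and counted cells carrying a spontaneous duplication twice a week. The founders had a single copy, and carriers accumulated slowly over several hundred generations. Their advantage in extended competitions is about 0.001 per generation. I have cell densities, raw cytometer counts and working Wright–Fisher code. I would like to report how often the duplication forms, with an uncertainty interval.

A frequency curve carries information about formation rate mainly through how early carriers accumulate, so a model with the wrong timing can compensate by shifting the rate. That matters in chemostats when the advantage is around 0.1. There, Wright–Fisher can fit well while returning a rate three to five times too high, and an explicit chemostat model or a calibration is needed.

Your advantage is 0.001. With selection that weak, the two models perform comparably, so go ahead with the code you have.

1. Convert sampling times to generations. Each lasts ln(2)/0.15, or about 4.6 hours. Use the same time zero as your experimental records.

2. Calculate carrier frequencies from the counts, using a single-copy control to account for cells that fall in the duplication gate by mistake.

3. Set the effective population size to match each vessel, working from its cell density and volume.

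4. Include ancestral cells, duplication carriers and other beneficial mutants. In every generation, apply mutation, weight each class by its fitness, and draw the next generation by multinomial sampling. Add counting noise at your sampling times.

5. Choose broad log-uniform priors for the rate and the advantage. Generate 10,000–100,000 trajectories and train a neural posterior estimator, such as a spline flow. Repeat with a fresh training set to confirm that the answer is stable.

6. Fit the four vessels individually, then simulate from each posterior and compare with the observations. A shallow curve may constrain the advantage poorly, so check that the posterior is compatible with your competition value.

7. Vary the assumed rate and benefit of competing mutations, since these have time to matter in a long run.

8. Report each formation rate per cell per generation with its 95% credible interval, and state the model assumptions.

Leave the estimates as fitted. Applying the correction meant for strong selection would make your rates too low.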